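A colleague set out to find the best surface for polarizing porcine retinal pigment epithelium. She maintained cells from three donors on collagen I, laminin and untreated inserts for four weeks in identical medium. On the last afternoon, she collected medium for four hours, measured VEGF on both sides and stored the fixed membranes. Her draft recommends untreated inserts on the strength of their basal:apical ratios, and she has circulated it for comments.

Correctly polarized cells on coated inserts can give even or apically biased VEGF readings over four hours. Her ratios therefore cannot establish that untreated inserts polarize cells better.

She should cut cross-sections of the stored membranes and stain bestrophin-1 (BEST1). The score she needs is summed basolateral fluorescence per signal area divided by the apical equivalent, which exceeds one in correctly oriented cells. The revised draft should rank surfaces by mean score across donors, report a tie where differences lie within donor variation, and present VEGF only as supporting information.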